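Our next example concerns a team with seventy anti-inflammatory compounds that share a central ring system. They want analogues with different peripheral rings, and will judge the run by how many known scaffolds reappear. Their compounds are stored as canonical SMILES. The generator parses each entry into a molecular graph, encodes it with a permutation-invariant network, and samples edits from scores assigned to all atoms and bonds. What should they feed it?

Most people would load the stored strings as they are, and here that is correct. Writing the core first matters for left-to-right string models trained on randomised, aligned pairs, which seem to preserve early tokens and change later ones. This generator sees only a graph, and its scores do not depend on atom numbering. Every spelling of a compound gives it the same information, so there is no opening to protect. Use the existing file, sample generously, and count the known scaffolds recovered from each input, excluding its own.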